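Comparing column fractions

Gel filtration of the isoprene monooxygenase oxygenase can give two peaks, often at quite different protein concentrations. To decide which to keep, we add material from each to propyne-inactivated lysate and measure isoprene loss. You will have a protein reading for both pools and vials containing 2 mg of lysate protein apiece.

1. Dose each pool by mass, starting at one tenth of the lysate protein, here 0.2 mg. Equal volumes could overdose the richer pool.
2. Also run 0, 0.05, 0.1 and 0.4 mg with unchanged lysate, because that starting ratio is provisional.
3. Compare gains over the zero-dose rate per milligram, only where they scale with dose. Excess oxygenase can slow the whole reaction, probably by monopolizing the lysate's partner proteins.
4. Dilute and retest an apparently dead pool before discarding it, because even 0.5 mg of functional protein may restore nothing.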